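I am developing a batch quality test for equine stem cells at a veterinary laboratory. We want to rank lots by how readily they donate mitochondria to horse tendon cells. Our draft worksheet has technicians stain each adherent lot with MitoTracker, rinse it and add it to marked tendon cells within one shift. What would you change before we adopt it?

Build in a fixed 24-hour hold after staining. Without it, your ranking may reward the leakiest lots, because dye that survives rinsing inside donors can pass into tendon cells and imitate donation.

Have technicians wash each stained flask five times, incubate the attached cells in dye-free medium until the same time next day, then rinse, harvest and wash twice more.

Do not assume this interval suits horse cells. For every lot, confirm that donors stay bright and that tendon cells separated from them by a 0.4 µm insert stay negative for the test's duration.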